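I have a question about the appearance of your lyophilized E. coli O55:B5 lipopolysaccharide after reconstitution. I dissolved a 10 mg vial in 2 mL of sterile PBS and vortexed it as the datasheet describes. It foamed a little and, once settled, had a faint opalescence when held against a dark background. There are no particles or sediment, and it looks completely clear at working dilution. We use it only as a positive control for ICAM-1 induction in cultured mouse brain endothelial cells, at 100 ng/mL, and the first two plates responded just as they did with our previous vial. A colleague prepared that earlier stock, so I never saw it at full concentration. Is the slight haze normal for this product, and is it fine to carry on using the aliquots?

Yes, faint opalescence is normal at 5 mg/mL, and you can carry on using the aliquots. LPS is amphiphilic, so it foams when vortexed and forms tiny aggregates that scatter light, an effect that becomes invisible on dilution. Your matching ICAM-1 response is good evidence that the stock is working properly.

Keep the aliquots at -20°C or as the datasheet directs, and avoid repeated freezing and thawing. Vortex each one well before diluting, and make working dilutions fresh, since dilute LPS sticks to tube walls. You would only need to discard an aliquot if it became noticeably cloudier or developed particles that don't disperse.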